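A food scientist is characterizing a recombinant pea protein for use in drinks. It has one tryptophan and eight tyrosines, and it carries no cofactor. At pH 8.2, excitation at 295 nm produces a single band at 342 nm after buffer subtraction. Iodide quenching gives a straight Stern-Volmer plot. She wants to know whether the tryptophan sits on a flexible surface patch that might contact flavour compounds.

**Question 1. Do these observations place the tryptophan at the surface?**

They do not, because the emitter has not been identified. A protein can lower a tyrosine's pKa from about 10.5 to 7-8. The ionized fraction is 1/(1 + 10^(pKa − pH)), so a pKa of 8 would mean about 60% ionization in her buffer. Tyrosinate absorbs at 295 nm and emits at 340-345 nm. Mixed with emission from a buried tryptophan, it can give one band that suggests partial exposure. It can also raise or lower the quenching slope without visibly bending the plot. A buffer blank removes none of it.

**Question 2. Which experiment should come first?**

She should replace the tryptophan, for example with phenylalanine, and scan that variant at the same concentration, pH and settings. Negligible emission clears the way for ordinary analysis. If it emits, she should follow its absorbance at 295 nm across a pH series, alongside free tyrosine, and fit the pKa. A rise near pH 8.2 supports tyrosinate, provided that impurities and unfolding are excluded. Subtracting the variant's spectrum gives only an approximate correction, because the mutation may change the background.

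**Question 3. If the variant emits, how can she observe the site alone?**

She can label it with 7-azatryptophan. She grows a tryptophan auxotroph carrying the original construct, washes the cells, starves them for about 30 minutes and adds the analogue before induction. She excites the purified protein at 310-320 nm and detects near 380 nm, confirming that unlabelled protein gives no band and that labelled protein still functions normally.

She then fits the anisotropy decay to r(t) = r₀exp(−t/θ). A correlation time θ near 1 ns indicates a mobile side chain, whereas one matching whole-protein tumbling indicates a fixed one. Mobility would support a surface location without proving it.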